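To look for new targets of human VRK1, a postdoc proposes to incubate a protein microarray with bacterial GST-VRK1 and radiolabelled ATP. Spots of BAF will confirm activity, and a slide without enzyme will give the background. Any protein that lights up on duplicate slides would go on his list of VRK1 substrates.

The plan needs slides treated with cleaved or FLAG-tagged VRK1. Run them alongside the fusion at the same molarity, and compare BAF and every candidate on unsaturated scans.

In ordinary radiolabelling reactions, GST-VRK1 labels free histone H3, but GST removal makes that signal undetectable without affecting BAF. Bright BAF spots and agreeing duplicates therefore cannot validate a hit. Arrayed proteins may behave differently, so each needs the comparison. List the proteins that GST-free VRK1 labels, and put the remaining hits down to the fusion preparation.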